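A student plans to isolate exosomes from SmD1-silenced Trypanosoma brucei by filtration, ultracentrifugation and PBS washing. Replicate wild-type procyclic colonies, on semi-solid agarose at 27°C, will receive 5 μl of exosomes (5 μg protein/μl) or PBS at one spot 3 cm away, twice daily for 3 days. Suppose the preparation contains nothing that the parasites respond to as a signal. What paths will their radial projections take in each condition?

Procyclic trypanosomes migrate collectively in the liquid film on top of the agarose. Projections grow outward from the colony edge, keep apart from one another, and turn when they sense a cue. Steering them from a distance requires something that reaches them through the film or gel.

Could the deposit itself act as a wall? Six applications deliver 150 μg of protein in 30 μl, and each drop soaks in or evaporates between doses. Soluble material disperses, leaving at most a thin residue of washed vesicles in a patch roughly half a centimetre wide. That could affect only cells that touched it, and could not bend projections still crossing the 3 cm of agarose. The PBS plates receive the same wetting and salt.

The projections will therefore extend outward in roughly straight, evenly spaced spokes in both conditions. Those heading toward the exosome spot will approach it as they do the PBS spot, reaching or crossing it if they grow far enough, with no consistent turning, early halt or avoidance zone.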